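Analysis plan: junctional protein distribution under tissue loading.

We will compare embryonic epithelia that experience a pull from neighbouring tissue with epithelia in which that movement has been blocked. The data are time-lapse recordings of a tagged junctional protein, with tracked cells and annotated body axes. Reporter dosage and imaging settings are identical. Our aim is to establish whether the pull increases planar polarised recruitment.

Polarity scored along a body axis depends on both its magnitude and its alignment. Rotation of enriched junctions can therefore raise the score with no additional protein, so our primary outcomes will be unprojected amplitude and its rate of change.

Recordings will be synchronised, with timing verified against an unaffected developmental event. In every cell and frame, mean junction intensities will be fitted to I(θ) = m + a·cos2θ + b·sin2θ, where θ is the angle from the anteroposterior axis. Amplitude, A = √(a² + b²), will be computed cell by cell, since pooling coefficients would bring alignment back in. Shuffling intensities among each cell's junctions will give each condition's noise floor.

We will compare A and dA/dt using embryo-level confidence intervals. Secondary outcomes will be mean density, absolute deviation from the dorsoventral axis, |δ| = |½·atan2(−b, −a)|, and the projection A·cos2δ. Differences that emerge only on projection will be attributed to alignment.

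Because the literature is divided, we will also check whether junctions gain density faster while being stretched than their stage-matched, unstretched counterparts.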